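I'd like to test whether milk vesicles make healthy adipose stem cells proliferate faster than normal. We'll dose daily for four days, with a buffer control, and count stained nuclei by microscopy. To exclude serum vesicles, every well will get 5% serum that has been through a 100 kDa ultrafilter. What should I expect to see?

People often worry that vesicle preparations distort metabolic dyes, but you're counting nuclei. Look instead at how your baseline is made. Clearing a background by size can carry off the very things that drive the response, leaving a control that is already impaired.

Your controls will be missing most serum protein and a substantial part of its growth factor activity. They may lag, so any boost from milk vesicles could be relief of deprivation, which you'd mistake for faster-than-normal growth.

Ultrafiltration can slow these cells while they still look alive and well, and 10% serum doesn't guarantee recovery. Deplete with PEG instead, for similar particle removal and roughly four times the remaining protein. Add one part 50% PEG 6000 to four parts serum, leave overnight at 4°C, spin at 1,500 × g for 30 minutes, and feed the sterile-filtered supernatant at 5%. The modest evidence available says growth should hold up. Confirm that over your four days, with untreated-serum and PEG-only wells, before adding milk vesicles.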